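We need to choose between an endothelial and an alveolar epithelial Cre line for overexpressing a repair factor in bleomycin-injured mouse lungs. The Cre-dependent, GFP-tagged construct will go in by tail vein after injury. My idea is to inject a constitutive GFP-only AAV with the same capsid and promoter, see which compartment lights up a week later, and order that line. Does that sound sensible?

Include the repair factor before choosing. A week after mouse stroke, endothelial cells form about half of intravenous PHP.eB-GFP labeling but around 1% with NeuroD1-GFP, and injured lung might be similarly sensitive to cargo.

Give the reporter and a Cre-independent version of your tagged construct to about three bleomycin-treated mice each, at your planned dose, route and time, adding healthy reporter controls. On day 7, costain matched lesions for GFP, cargo, CD31 and alveolar epithelial markers. Pick the line from the repair-factor group, and pilot the final vector in it before expanding the colony.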